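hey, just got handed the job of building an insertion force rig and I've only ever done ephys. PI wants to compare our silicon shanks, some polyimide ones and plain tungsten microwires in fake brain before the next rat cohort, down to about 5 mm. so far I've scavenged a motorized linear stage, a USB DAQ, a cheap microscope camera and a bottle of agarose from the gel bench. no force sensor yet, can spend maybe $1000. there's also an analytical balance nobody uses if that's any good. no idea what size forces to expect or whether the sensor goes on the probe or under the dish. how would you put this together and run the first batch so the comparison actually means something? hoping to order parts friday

Start with the balance under the dish and the probe on the stage. Expect roughly 0.1 to 10 mN (1 mg reads as about 0.01 mN). Before Friday, check that it streams data, disable auto-zero, and try your bluntest probe to full depth. Balances miss fast puncture peaks, so order a 10 g load cell (larger if that run nears its limit) and bridge amplifier for your DAQ, calibrating with small weights.

Cast one batch of 0.6% agarose, 15 mm deep. Insert 5 mm at 0.1 mm/s, pause 30 seconds, then withdraw, filming for buckling. Match unsupported lengths and test three probes per type, five times each, in shuffled order at fresh sites 5 mm apart. Rinse tips between runs and subtract evaporation drift.

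Compare puncture force, force at depth and buckling rate, noting probe dimensions and tip shape. Blunt tips can form conical cracks and compress the gel, steepening the force rise. Results vary between labs, so film dye-stained tracks and check withdrawal force for friction. Gel lacks pia and may crack differently, so confirm rankings in fresh brain.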